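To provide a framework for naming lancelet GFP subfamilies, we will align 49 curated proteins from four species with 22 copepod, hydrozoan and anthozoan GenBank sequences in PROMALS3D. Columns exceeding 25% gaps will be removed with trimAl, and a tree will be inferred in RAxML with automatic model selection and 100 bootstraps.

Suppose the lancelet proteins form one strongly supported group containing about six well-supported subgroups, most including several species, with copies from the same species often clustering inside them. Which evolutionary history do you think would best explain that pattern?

The telling detail is that most subgroups contain several species. If each species had expanded its GFPs independently, the proteins would sort mainly by species. Shared subgroups instead place the founding duplications before those species separated.

The outgroup of 22 sequences is modest, so could missing copepod or cnidarian relatives alter that reading? Additional sequences might shift the root or bear on where lancelet GFPs originally came from. To overturn the subfamilies, however, they would have to fall among the lancelet sequences and break up several well-supported groups. That is unlikely for such distant animals, with copepods, hydrozoans and anthozoans already represented.

The best explanation is a single ancestral lancelet GFP lineage that duplicated into about six subfamilies, most of them present before the sampled species diverged. Later duplications within species produced the same-species clusters, possibly with gene conversion keeping neighbouring copies alike, and gene loss could account for absences from some subgroups. The six supported subgroups are a sound basis for naming.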